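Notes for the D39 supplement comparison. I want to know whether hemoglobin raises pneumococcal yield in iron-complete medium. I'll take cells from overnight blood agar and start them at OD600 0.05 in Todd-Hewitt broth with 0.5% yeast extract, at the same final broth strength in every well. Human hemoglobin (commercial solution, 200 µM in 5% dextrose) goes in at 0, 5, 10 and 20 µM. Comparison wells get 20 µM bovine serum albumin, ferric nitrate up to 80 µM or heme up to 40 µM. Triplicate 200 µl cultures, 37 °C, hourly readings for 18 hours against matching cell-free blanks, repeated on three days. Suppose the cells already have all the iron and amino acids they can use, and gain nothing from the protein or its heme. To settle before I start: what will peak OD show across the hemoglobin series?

Your hemoglobin stock brings a second nutrient with it. Five percent dextrose is 50 g/l glucose, and reaching 5, 10 and 20 µM takes 2.5, 5 and 10% of the well volume. That adds 1.25, 2.5 and 5 g/l glucose to a broth that normally contains about 2 g/l, so the top dose has roughly 3.5 times the sugar. Any trace contaminant would be minor beside this. Your albumin, iron and heme wells get none of it, and cell-free blanks cannot correct for growth on it.

Would the cells use it? Pneumococci obtain their energy by fermentation, and with iron and amino acids in excess, sugar is a likely limit on yield. The competing limit is acid. The broth's own glucose gives roughly 20 mM lactate, which buffered Todd-Hewitt can largely accommodate, leaving room for more growth. The top dose could give nearly 80 mM, so acidity will probably stop those cultures before the sugar is gone.

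Hemoglobin also absorbs at 600 nm, and pneumococcal peroxide can oxidize or bleach it in ways that a sterile blank will not follow. That could shift readings by roughly a few hundredths, up to about 0.1, but is probably smaller than the effect of doubling or tripling the sugar.

I expect peak OD to rise across the hemoglobin series, probably flattening at the upper doses, while the comparison wells stay near baseline or fall if heme becomes toxic. It will look like a specific hemoglobin benefit even though dextrose is responsible. Before starting, either exchange the hemoglobin into saline or bring every well to the same 5 g/l of added glucose, and include a dextrose-only series at the matching volumes. Under your supposition, that series should reproduce the rise, and the glucose-matched hemoglobin series should be essentially flat.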